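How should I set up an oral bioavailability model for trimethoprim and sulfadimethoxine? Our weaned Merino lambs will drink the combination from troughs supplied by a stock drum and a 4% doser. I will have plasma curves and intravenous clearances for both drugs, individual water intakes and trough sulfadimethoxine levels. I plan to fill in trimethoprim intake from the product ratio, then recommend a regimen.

Fix the dose input first. Bioavailability is F = clearance × total plasma AUC ÷ total ingested dose, where AUC is the area under the curve. A dose overstated tenfold makes F ten times too small, and your shortcut can err by more than that. Pumped stock can deliver little trimethoprim despite near-target sulfadimethoxine, so the model would blame the lamb for drug it never swallowed. The loss is documented for one product and water system, and its size on your farm needs measuring.

Run both assays on water from several troughs, taken before each daily refill of the drum and at hours 1, 4, 8 and 12. Sum concentration times intake over the intervals for each lamb and drug. Continue after treatment, when trimethoprim can linger for days. Without trimethoprim water measurements, leave its F undetermined.

Expect low trimethoprim exposure regardless, as even direct oral dosing puts very little into weaned lambs' blood. Fit the model to measured intakes, and evaluate sulfadimethoxine alone through a 10% doser as your practical regimen.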